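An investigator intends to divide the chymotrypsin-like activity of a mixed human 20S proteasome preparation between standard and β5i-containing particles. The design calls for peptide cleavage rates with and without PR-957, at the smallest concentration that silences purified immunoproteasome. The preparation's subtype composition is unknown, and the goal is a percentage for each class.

**1. How do the two rates arise?**

The untreated rate sums all subtypes. The treated rate contains standard proteasome activity plus anything incompletely blocked. Purified β1–β2–β5i particles require more PR-957 than immunoproteasome or β1i–β2–β5i particles, so their leftover activity can be scored as standard. The error is their share of activity multiplied by the fraction uninhibited.

**2. Does that mean β5i is undercounted?**

It does if β5i produces the leftover activity. I would provisionally allow for an altered β5i site, but would abandon that reading if a β1 inhibitor removed the remainder from purified β1–β2–β5i.

**3. Which dose should be used?**

Titrate with the intended substrate on standard proteasome, immunoproteasome and β1–β2–β5i, the last with and without a β1 inhibitor. Keep the original dose if it suffices. Otherwise try a higher one, such as 1 µM for 30 minutes at 37°C. Adopt it if it blocks the intermediate, spares standard proteasome and recovers the intermediate's activity share in a known mixture. If no dose qualifies, or the remainder depends on β1, use a β5i activity probe.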